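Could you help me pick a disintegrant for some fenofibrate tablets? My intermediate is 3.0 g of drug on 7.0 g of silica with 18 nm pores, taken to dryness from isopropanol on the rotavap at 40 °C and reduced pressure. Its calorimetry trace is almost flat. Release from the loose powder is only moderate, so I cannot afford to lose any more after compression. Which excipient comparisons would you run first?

I would improve the intermediate first, because a disintegrant mainly gives you back the powder you compressed. Stripping solvent at 40 °C can leave crystallites and markedly slower release, even with a nearly flat trace. The drug probably comes out of solution before it is adsorbed.

Keep your quantities, but use 125 mL of ethyl acetate. The larger gain should come from temperature, so boil it off at 77 °C, with the apparatus vented and turning at about 50 rpm. A hotter bath with the pump running won't get the liquid there. Once you see no liquid, pull below 10 mbar for half an hour and test for remaining solvent.

Next, run both intermediates through two hours of non-sink dissolution. That check matters because experience with this process covers just one silica at bench scale. Add X-ray diffraction to your calorimetry, on fresh and aged samples, to pick up faint crystallinity.

Consider less drug only if release still disappoints. Then compare disintegrants using the better powder, with its uncompressed curve as your benchmark.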